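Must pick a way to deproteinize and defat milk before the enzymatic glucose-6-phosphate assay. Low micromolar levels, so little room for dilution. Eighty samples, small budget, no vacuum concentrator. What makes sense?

I'd skim by centrifugation, then precipitate with concentrated perchloric acid and neutralize with potassium carbonate. It costs very little, stops enzymes that consume glucose-6-phosphate, and dilutes only about 1.25-fold.

1. Spin 1.5 mL of milk at 10,000 g for 10 minutes at 4°C and pipette from beneath the fat.
2. Add 100 µL of 6 M perchloric acid to 1 mL of skim, vortex and leave on ice for 10 minutes. Wear eye protection and keep this oxidizer away from organic solvents.
3. Spin at 15,000 g for 10 minutes and take 700 µL of clear supernatant.
4. Slowly add 3 M potassium carbonate to pH 7 to 7.5, starting with 60 µL, and record the volume. It will fizz.
5. Chill for 20 minutes and spin out the potassium perchlorate and any calcium phosphate.

Read NADPH by fluorescence, since 5 µM gives only about 0.03 absorbance in a 1 cm cuvette. Include a blank without dehydrogenase for each sample, because milk extracts fluoresce, and carry standards through the procedure. Check spike recovery on a few milks before committing all eighty.

If recovery is poor or you can't use perchloric acid, put skim milk through rinsed 10 kDa spin filters, which avoid dilution but cost a few dollars each. Avoid Carrez clarification, which can remove phosphorylated sugars.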